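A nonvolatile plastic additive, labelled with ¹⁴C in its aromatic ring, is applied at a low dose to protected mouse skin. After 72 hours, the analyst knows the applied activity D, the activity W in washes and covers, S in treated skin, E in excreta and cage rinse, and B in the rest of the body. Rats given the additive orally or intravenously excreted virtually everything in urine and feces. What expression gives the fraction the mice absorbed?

Measure exhaled activity X throughout, using sealed, flow-through chambers feeding two isopropanol and then two 1 N NaOH traps on ice.

Absorbed carbon is retained, excreted or exhaled, so D = W + S + B + E + X + L, where L represents other losses. Absorption is therefore (B + E + X)/D, and (B + E)/D is only a lower bound. Subtraction cannot separate X from L.

Because metabolism can vary with species and route, neither rats nor orally dosed mice bound X. Sparse evidence suggests it can reach roughly a quarter of absorbed label, but only trapping establishes yours.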